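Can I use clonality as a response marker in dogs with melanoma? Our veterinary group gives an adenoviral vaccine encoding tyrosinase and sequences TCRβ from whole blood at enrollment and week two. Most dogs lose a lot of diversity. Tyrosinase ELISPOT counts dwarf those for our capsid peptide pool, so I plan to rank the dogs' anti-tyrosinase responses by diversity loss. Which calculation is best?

That ranking could mostly reflect how the dogs react to the vector preparation. Whole-blood sequencing counts every expanding clone, whereas your capsid wells reveal only cells that recognize those peptides and secrete the measured cytokine. An empty vector can shrink diversity about as much as a vaccine despite lopsided ELISPOT results. The evidence is limited and comes from lentiviral vectors in mice, so you need to measure the size in dogs.

The essential addition is a sequenced empty-vector arm with the same manufacture, dose, route and visits. At equal read depth, calculate D = exp(−Σ p ln p), where p is clonotype frequency, and then log10(D_after/D_before) for each dog. Only a greater loss in the vaccine arm supports a tyrosinase effect.

Check V/J usage and the repertoire fraction in clones exceeding 1% as well, since these may differ between arms even when diversity does not.

If such an arm is impractical in patients, use ELISPOT to assess tyrosinase reactivity. Describe the diversity loss as following vaccination, with antigen and vector contributions unresolved.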